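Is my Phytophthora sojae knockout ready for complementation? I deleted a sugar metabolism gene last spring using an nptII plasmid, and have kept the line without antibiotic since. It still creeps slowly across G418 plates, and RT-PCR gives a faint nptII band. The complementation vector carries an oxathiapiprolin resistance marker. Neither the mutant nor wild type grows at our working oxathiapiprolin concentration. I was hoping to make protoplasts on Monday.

Most people would simply transform and select on oxathiapiprolin, and that is right here.

Weak G418 growth and a faint transcript matter when the second round also relies on nptII. The partly silent old copy then produces false positives, so both resistance and transcript must disappear first. Your vector uses a different selection, against which nptII gives no protection, and your mutant is sensitive to it. Further subculture would gain you nothing.

Go ahead on Monday with your working concentration. Use a construct with synonymous changes at the old guide sites, since Cas9 and its guide may still be present. Run the usual no-plasmid control, expecting good regeneration on plain medium and no colonies on oxathiapiprolin.

Then purify candidates through single zoospores and genotype them. Before scoring growth on different sugars, compare the restored gene's transcript with wild type under conditions where it is normally expressed, because a correctly inserted gene can still be silent.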